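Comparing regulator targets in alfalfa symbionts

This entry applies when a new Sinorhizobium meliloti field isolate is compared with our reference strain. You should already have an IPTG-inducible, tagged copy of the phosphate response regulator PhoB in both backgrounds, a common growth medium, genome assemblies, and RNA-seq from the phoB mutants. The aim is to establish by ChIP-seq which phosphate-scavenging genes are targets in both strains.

Always run both strains at two doses. Matching protein alone is insufficient, because the phosphorylated fraction can differ about fivefold and mask shared sites in either background.

1. Select a low IPTG dose that restores regulation and another about fourfold higher. Verify increased protein by Western blot. Extra induction can reveal sites in one strain while raising background in the other.
2. Measure phosphorylation in every condition on Phos-tag gels, dividing shifted signal by shifted plus unshifted signal. Keep extracts cold and unboiled to preserve phospho-aspartate, and heat one control to identify the labile band.
3. Multiply this fraction by total PhoB to anticipate which strain needs more inducer. Treat the product only as a rough guide.
4. Process replicated ChIP-seq samples from all conditions together. Include untagged and uninduced cultures to expose background.
5. Use common thresholds, such as enrichment above four and an irreproducible discovery rate below 0.05. Score a site as shared if each strain passes at either dose. Report each dose too, since high induction shows binding capacity while low induction may better reflect physiology.
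6. Plot enrichment site by site, separately for promoter and non-promoter peaks, and revisit absences with a looser enrichment cutoff. Never rank activity by peak count, because reduced phosphorylation can add peaks or remove them. Many weak peaks strengthening with induction over identical DNA suggest a global activity difference, and opposing shifts between classes may reflect phosphorylation. Try another dose if signal stays poor.
7. Repeat ChIP-seq in a kinase-deficient derivative of the more phosphorylated strain, since phosphorylation can hide sites at both doses. Search the assemblies for gene losses or promoter changes behind the remaining differences.
8. Check targets against the mutant RNA-seq, because binding often does not mean regulation.

Support for two doses comes from a single regulator, and experience differs between labs. Use steps 2 and 7 to check that it holds for PhoB.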